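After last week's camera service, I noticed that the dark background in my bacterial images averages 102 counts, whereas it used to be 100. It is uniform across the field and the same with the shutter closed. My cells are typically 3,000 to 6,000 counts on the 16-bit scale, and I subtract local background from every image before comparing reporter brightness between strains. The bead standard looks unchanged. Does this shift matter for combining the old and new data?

No, you can combine the data. A uniform shift that persists with the shutter closed is a small change in the camera's electronic offset, and your local background subtraction removes it. Even uncorrected, two counts would be less than 0.1% of your signal. A change in gain would matter more, but your unchanged beads argue against that. Just note the service date and new baseline in your records and carry on.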